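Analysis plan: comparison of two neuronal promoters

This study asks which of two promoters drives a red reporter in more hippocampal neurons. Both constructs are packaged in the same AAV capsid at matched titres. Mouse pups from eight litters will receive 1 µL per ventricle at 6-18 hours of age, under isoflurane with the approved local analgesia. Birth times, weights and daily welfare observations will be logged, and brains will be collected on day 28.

Survival after neonatal injection depends on the anaesthetic and the age at which it is given, taken together. Reversed medetomidine-midazolam-fentanyl at standard mouse doses causes delayed death in pups younger than about 48 hours, even after normal waking, and requires scheduling at 48-72 hours. These pups will receive isoflurane, to which that restriction does not apply. The 6-18 hour schedule will be retained, since early delivery generally improves spread.

1. Litters will be examined before enrolment. Those already losing pups or feeding poorly will not be used, because they may fail regardless of treatment.

2. Pups will be randomised to the two constructs within each litter. This balances injection age and maternal care between promoters.

3. Injection will follow confirmation of adequate anaesthetic depth. Pups will be kept warm, returned to the dam once moving and breathing regularly, and checked for colour and feeding on the approved schedule.

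4. Survival for each construct will be calculated as the number alive on day 28 divided by the number anaesthetised. Every death and exclusion will be listed with its timing and any known cause.

5. An observer blind to construct will count cells in anatomically matched hippocampal sections, imaged with identical settings. Each animal's score will be the number of reporter-positive neurons divided by all neurons counted, as identified by a neuronal counterstain.

6. Scores will be compared in a model with promoter as the factor of interest and litter as a block. Each mouse will contribute one value, because sections from the same brain are not independent. The difference will be reported with a 95% confidence interval.

7. If labelling is sparse with both constructs, needle placement and vector titre will be checked before either promoter is judged weak.

The study will proceed with its anaesthetic and timetable as drafted.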